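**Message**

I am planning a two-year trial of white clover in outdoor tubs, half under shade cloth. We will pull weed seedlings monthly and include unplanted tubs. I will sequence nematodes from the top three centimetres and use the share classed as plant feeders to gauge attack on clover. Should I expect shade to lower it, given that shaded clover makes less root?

**Reply**

Your prediction is about one host, but your category covers feeders on any plant. When several sources supply one number, a shift in an unnoticed source gets read as a shift in the interesting one. Biochemists meet this when a compound increases free DNA on a gel. They infer weaker binding to a protein, although the compound may only be stopping the two from precipitating.

Your unnoticed source could be moss, which often thrives in shaded tubs and harbours nematodes. If those are classed as plant feeders, the share could hold steady or rise while clover feeders decline. You might then wrongly decide that shade makes clover vulnerable.

I can only suspect this for nematodes. With soil fungi, a treatment effect on "plant pathogens" can rest largely on one taxon whose probable host is moss. Weeding won't exclude that, and neither will absence from unplanted tubs, where conditions differ.

So photograph and score the moss in each tub. Work out which taxa contribute most to the shade difference, check what they feed on, and run the comparison again without the leader and any specialists on other plants. Extract nematodes separately from moss and clover roots too, which should show where the leader lives.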